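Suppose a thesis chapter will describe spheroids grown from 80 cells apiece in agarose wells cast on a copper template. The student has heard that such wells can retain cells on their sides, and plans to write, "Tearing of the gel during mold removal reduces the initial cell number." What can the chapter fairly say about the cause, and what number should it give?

Every delivered cell ends up inside or outside the aggregate, so starting number = delivered − outside. That makes 80 an upper bound, and these walls can retain roughly a tenth to a half, mostly for days. The subtraction reveals no mechanism, so write, "Retention probably reflects demolding damage, although slopes or ledges could also hold cells."

Measure the outside term by focusing from rim to bottom in about five wells, at two hours and the next day. If it is essentially zero, report the delivered count. Otherwise subtract it, and try air-formed wells for large, lasting losses.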